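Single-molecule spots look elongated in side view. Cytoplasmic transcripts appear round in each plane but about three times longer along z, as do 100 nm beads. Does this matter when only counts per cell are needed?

No, that's normal and fine for counting. A microscope's resolution is about three times worse along z, and your beads confirm that the stretch comes from the optics.

- Detect spots in 3D with a larger z radius, as Big-FISH allows, so that each molecule is counted once across planes.
- Use z steps of 0.2 to 0.3 µm and cover the whole cell.
- Pick a threshold where the count plateaus, and check it against a negative control and a few cells counted by eye.

The elongation only costs you counts when transcripts are crowded enough to merge, in which case you can divide each cluster's integrated intensity by that of a typical single spot. For flat cells with sparse spots, a maximum projection works well too.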